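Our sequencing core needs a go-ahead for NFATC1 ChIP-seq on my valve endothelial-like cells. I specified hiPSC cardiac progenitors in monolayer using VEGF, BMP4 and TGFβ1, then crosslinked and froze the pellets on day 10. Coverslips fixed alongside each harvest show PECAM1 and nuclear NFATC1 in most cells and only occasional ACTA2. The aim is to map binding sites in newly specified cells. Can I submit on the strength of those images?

You can submit them. The worry with that cocktail concerns continued culture, when apparently endothelial cells may acquire mesenchymal traits and spoil the uninduced arm of a later assay. That varies among labs, so test it if you ever keep cells longer. Your chromatin was crosslinked alongside the coverslips, and your question concerns that same moment.

Proceed with the normal workflow. Check fragment size, immunoprecipitate with a validated NFATC1 antibody, sequence matched input, and retain peaks that reproduce across differentiations. Report them as day-10 binding sites under your specification conditions.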